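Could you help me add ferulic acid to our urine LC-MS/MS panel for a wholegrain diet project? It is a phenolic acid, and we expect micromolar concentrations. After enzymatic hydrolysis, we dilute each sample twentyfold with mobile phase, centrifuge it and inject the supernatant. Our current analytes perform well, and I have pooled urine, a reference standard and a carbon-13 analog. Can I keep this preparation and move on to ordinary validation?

Yes, you can. A new phenolic acid calls for a sorbent comparison when the preparation includes polymeric solid-phase extraction. In particular, Oasis HLB with an acidic wash and ethyl acetate elution can lose most of such a compound while the rest of the panel recovers fully. Your samples are diluted and injected, so they never meet an extraction sorbent. You have no cartridges to compare and no cartridge loss to allow for. Validate in the normal way.

1. Optimize quantifier and qualifier transitions with the reference standard and set up the labeled analog. Confirm that the gradient separates ferulic acid from its isomer, isoferulic acid.
2. Add a fixed amount of the analog to every sample, calibrator and control before hydrolysis. Run a reagent blank, because enzyme preparations can contribute background.
3. Hydrolyze the pool for increasing times and confirm that the ferulic acid result has leveled off within your usual incubation.
4. Prepare calibrators in water or synthetic urine across the expected range. Check that standard additions to real urine give a matching slope for the analyte-to-analog area ratio.
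5. Measure the matrix factor in both dilute and concentrated urines. Divide the area of the analog added to prepared urine by its area at the same concentration in solvent. Using the analog avoids counting the ferulic acid already present.
6. Make low, middle and high controls around the concentrations you expect, allowing for the native content of the pool. Assess accuracy and precision within and between runs, and establish the quantification limit.
7. Check carryover and stability during storage and in the autosampler. Protect solutions from light, which isomerizes ferulic acid.

If these meet your normal acceptance criteria and the existing analytes still pass, start the diet samples with the preparation unchanged.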